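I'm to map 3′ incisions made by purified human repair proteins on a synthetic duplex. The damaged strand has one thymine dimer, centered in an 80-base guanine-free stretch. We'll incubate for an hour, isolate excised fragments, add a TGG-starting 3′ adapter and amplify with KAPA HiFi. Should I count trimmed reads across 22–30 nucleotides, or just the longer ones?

Copying before measuring gives an enzyme the chance to invent forms that I'd take for originals. With genomic fragments, KAPA HiFi can amplify molecules lacking this adapter, probably by priming on an internal TGG. Trimming leaves short reads with falsely close incisions and TGG just downstream, and those reads need discarding.

But that requires an adapter-like site inside the fragment. Mine are about 30 bases at most and contain the dimer, so they all lie within the stretch without guanine. None can contain TGG.

Keeping only long reads would just lose real cuts. I'll use the whole 22–30 range and count the aligned 3′ ends as they stand.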